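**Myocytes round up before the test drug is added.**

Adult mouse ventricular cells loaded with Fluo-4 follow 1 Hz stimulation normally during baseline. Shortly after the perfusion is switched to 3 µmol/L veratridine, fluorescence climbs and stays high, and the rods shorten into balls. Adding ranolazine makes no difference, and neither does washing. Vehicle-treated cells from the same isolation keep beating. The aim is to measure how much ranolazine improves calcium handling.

**Likely cause:** The veratridine dose is about 150 times too high. Micromolar concentrations suit voltage clamp, where voltage and internal sodium are controlled. Intact cells probably gain sodium with each beat and retain calcium through sodium/calcium exchange, so 20 nmol/L can produce extra transients within minutes. Hypercontracture is beyond rescue.

**Remedy:**

1. Take fresh, regularly responding cells and restart near 20 nmol/L.
2. Record without interruption at 20 Hz or faster, and count peaks unmatched to stimulus markers.
3. Decrease the dose if progressive shortening continues, or increase it gradually if no extra peaks occur. Keep a dose that gives sustained events and survival throughout.
4. Run baseline, veratridine, veratridine plus 10 µmol/L ranolazine, and veratridine alone on one cell. Apply each for over two minutes and count during the final 50 seconds.

**Confirmation:** Counts should fall with ranolazine, perhaps only partly, and recover after its withdrawal.

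**Caution:** The suggested dose is only lightly documented. Repeat the adjustment after changing temperature, bath calcium, or stimulation rate.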